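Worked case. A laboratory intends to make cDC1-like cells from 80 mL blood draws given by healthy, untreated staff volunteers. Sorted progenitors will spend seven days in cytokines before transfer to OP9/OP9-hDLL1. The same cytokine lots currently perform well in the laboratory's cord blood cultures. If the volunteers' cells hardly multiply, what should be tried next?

Inactive cytokines would be most people's first guess, but these lots work on cord blood. What has changed is the origin of the cells. A recipe meets the needs of the population it was developed with, and may omit something that a related population requires.

These volunteers provide non-mobilized adult progenitors, which may not expand in cytokines alone and can fare badly with only OP9-derived feeders. Repeating the procedure risks wasting more blood and wrongly dismissing it as a source.

Try direct plating, with human bone marrow mesenchymal stromal cells replacing parental OP9. They probably provide the missing growth support. Seed 2,250 of them (irradiated at 16 Gy) with 750 OP9-hDLL1 (30 Gy) per well, and add 1,000 freshly sorted progenitors and cytokines a day later. Expansion can reach about 100-fold, some ten times the OP9/OP9-hDLL1 yield, with a higher cDC1-like fraction. Not every laboratory needs this change, so split one donor's cells between the feeder mixtures and compare gated counts on days 14 and 21.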